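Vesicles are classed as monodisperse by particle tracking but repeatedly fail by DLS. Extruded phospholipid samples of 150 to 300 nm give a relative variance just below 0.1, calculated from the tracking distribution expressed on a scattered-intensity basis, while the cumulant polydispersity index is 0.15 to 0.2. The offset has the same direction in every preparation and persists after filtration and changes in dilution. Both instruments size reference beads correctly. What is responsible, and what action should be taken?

The most likely cause is the intensity conversion, which can make polydisperse vesicles look uniform. At 633 nm and 90°, hollow shell scattering peaks near 220 nm diameter and vanishes near 340 nm, so the weighting probably suppresses both tails, even with optics matched to the DLS instrument. Uniform beads have almost no tails to lose, while persistence after filtration and dilution argues against dust, interactions and multiple scattering.

The next candidate is that the cumulant index overstates the size variance. DLS measures the spread of relaxation rates, which approximates size variance only for narrow distributions of rigid spheres. Extruded vesicles are often nonspherical and flexible, and at 150 to 300 nm their rotation and shape fluctuations can add faster relaxations. The index is also sensitive to baseline and fitting range. The third possibility is a small population of bright, large or multilamellar vesicles that passes the filter and is undercounted or underweighted by tracking.

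Start with the existing data. Recalculate the tracking results on their original number basis, with finite track correction by iterative maximum likelihood, since a forced lognormal fit can also understate the width. Compare the relative variance, (SD/mean)², with the index. A rise to within about 0.05 of it points to the conversion. In backscatter the scattering minimum moves to about 240 nm and the effect is less certain, so compare both weightings across several preparations. If a gap remains, try the relative variance of diffusion coefficients rather than diameters, and refit the DLS data over several lag ranges with second and third order cumulants.

Failing that, measure one sample at several angles. An index that falls towards 30 to 45° implicates shape motions, especially if it also falls after mild osmotic swelling rounds the vesicles. A rise in both size and index at low angles suggests a large tail, best treated with freeze-thaw cycles and further extrusion. Cryo-TEM can settle shape and lamellarity if the result is ambiguous.

Stop passing batches on the converted value. Judge width from the number weighted relative variance, using several thousand tracks, together with the DLS index. If both exceed 0.1, class the batch as polydisperse, and improve the preparation if that limit matters for your use. Label the weightings and report replicate uncertainty.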